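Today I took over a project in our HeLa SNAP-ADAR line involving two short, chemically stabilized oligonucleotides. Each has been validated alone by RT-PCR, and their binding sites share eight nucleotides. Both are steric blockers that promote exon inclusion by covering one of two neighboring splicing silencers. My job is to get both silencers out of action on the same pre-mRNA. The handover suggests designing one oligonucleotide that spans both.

Is the redesign needless? It could be if these were short SNAP-ADAR editing guides. Those appear to bind, edit and depart, leaving a change that outlasts the visit. Treating their overlap as a conflict can waste weeks, and I would simply try them in one mix first.

My reagents, however, work by covering a sequence. The editor in these cells plays no part, and nothing marks the RNA after a blocker leaves. To mask both silencers at once, both blockers would have to be bound, and the eight shared bases cannot pair with both. The ordinary concern about overlap therefore holds.

I will follow the handover and design a single blocker across both elements, checking it for self-structure and unintended binding sites. Then I will compare it with each original and a scrambled control over matched doses, measuring exon inclusion by RT-PCR as included product divided by the sum of included and skipped products. If it performs poorly, I will try shifting the two originals until they no longer overlap.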